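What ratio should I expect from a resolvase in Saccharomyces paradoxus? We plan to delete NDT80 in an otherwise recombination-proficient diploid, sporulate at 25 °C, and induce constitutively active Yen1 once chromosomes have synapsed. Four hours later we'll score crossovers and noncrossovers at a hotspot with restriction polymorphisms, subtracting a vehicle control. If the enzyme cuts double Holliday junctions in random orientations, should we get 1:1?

Best answer: That prediction is for a fixed stock of substrate, and nothing in your plan closes the inlet. When fresh material keeps arriving and has its own route to product, an added enzyme can divert it. The difference between treated and untreated samples is then what the enzyme made minus what it prevented.

In S. cerevisiae, ndt80Δ cells go on making double-strand breaks, and noncrossovers climb throughout the arrest. Active Yen1 appears to add almost nothing but crossovers there, probably because it also cuts young intermediates that would have become noncrossovers anyway. With breakage stopped, it gives about 1:1. I would suspect a similar false excess of crossovers in your species, though I can't tell you its size.

To find out whether you are exposed, sample uninduced cells across your four-hour window. If noncrossovers keep rising, you need to shut off breaks after the junctions have formed and before inducing. The cerevisiae method is to anchor Rec104-FRB out of the nucleus with 1 µg/mL rapamycin at 80–85% full synapsis, then wait about an hour. You would need to build the anchor-away strain and establish your own timing. Induce only once junctions and both products hold steady with rapamycin alone, and compare the subsequent gains with your 1:1 prediction.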